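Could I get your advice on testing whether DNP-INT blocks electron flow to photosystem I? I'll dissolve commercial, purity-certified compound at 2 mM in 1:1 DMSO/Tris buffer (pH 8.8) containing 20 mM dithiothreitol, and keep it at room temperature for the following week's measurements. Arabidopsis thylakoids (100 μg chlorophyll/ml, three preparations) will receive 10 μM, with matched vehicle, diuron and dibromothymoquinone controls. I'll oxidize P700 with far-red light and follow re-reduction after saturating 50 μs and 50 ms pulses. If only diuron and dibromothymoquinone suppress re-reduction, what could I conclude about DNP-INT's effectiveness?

You could conclude very little, because your stock will probably have destroyed the DNP-INT before it reaches the thylakoids.

DNP-INT is a 2,4-dinitrophenyl ether, and thiolates cleave these by nucleophilic aromatic substitution. At pH 8.8, a substantial fraction of your dithiothreitol is thiolate, and it is in tenfold excess. I would expect cleavage to iodonitrothymol and a dinitrophenyl thioether within roughly minutes to hours, so little should survive a week. Impurity in the purchased material is a minor concern, since a few percent would barely change a 10 μM dose, but the certificate only describes the solid. Diuron and dibromothymoquinone show that the assay detects inhibition, while neither they nor the vehicle show that DNP-INT is intact.

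Make the stock in dry DMSO without thiol, freeze aliquots in the dark, and dilute into thiol-free buffer just before measuring. Then run a concentration series, ideally checking the stock by HPLC. If re-reduction persists with intact compound, you would have evidence that it blocks flow to photosystem I poorly under your conditions.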